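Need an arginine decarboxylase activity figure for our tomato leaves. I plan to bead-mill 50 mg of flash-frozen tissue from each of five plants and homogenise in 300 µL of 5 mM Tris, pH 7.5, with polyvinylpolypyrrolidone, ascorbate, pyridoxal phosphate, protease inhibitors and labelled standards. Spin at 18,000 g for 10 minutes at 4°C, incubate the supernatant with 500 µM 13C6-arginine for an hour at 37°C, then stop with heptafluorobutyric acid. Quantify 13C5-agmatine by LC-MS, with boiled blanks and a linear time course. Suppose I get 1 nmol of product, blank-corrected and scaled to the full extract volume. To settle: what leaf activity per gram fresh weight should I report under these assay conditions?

The calculation divides 1 nmol of product by 0.050 g of tissue and one hour. The product is already scaled to the full extract, so no further volume correction applies.

One concern is that the spin could discard enzyme held in chloroplasts. A substantial share would have to remain enclosed or bound to change the figure much. However, freezing, bead-milling and homogenising in hypotonic 5 mM Tris rupture organelle envelopes, and arginine decarboxylase is a soluble enzyme. It should mostly enter the supernatant, even though green thylakoid membranes pellet.

Substrate loss or product breakdown could also lower the result. The assay contains roughly 150 nmol of labelled arginine, so this reaction consumes under 1%. Substantial depletion by arginase or further metabolism of agmatine would bend the time course, which is linear. The boiled blanks account for reagent impurities and chemical conversion.

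The value to report is 20 nmol of agmatine per gram fresh weight per hour, equivalent to about 0.33 nmol per minute per gram or 5.6 pkat per gram. It should be described as extractable activity, measured as labelled product at 37°C with 500 µM 13C6-arginine in pH 7.5 buffer.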